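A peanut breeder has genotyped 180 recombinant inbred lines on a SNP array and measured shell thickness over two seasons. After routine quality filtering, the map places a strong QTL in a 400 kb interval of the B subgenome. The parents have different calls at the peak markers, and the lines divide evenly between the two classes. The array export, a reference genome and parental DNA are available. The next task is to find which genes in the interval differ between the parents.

Before comparing alleles, establish that both parents possess the interval. Peanut is an allotetraploid, in which a segment of one subgenome can be replaced by a duplicate of its counterpart, or homoeologue. A probe that has lost its B target may read the A copy as the alternative allele. It still segregates 1:1 and locates the QTL correctly. This explanation is inferred from limited evidence, and its frequency is unknown, so test each locus. The first two steps matter most.

1. Restore the markers removed for missing data and sort all markers by physical position. Look for neighbours that fail together in one parent and the same half of the lines. A few working markers among them do not exclude a loss. Score the block as present or absent, and compare shell thickness between the groups.

2. Amplify both parents with primers that bind A and B and flank bases distinguishing them. Sanger sequence the products. Double peaks at those bases indicate both copies, while A peaks alone suggest that B is missing.

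3. Align about tenfold long-read coverage to a contiguous assembly, preferably from the intact parent, excluding secondary alignments. Divide regional depth by the chromosome mean. Replacement gives about zero for B and two for A. Simple deletion gives zero and one.

4. For a replacement, split reads crossing the borders into 15-mers, discard those common to both subgenomes, and locate each switch with the remainder. Confirm both junctions by PCR and sequencing. Validate a junction assay on known heterozygotes before routine use.

5. List all lost, duplicated and interrupted genes, finding homoeologues by sequence search because annotations can miss them. Examine sequence and expression copy by copy, since total expression can rise despite a loss. Causation still requires functional tests.

If neighbouring markers call normally and both copies have normal depth, compare alleles as usual. Scattered failures point instead to poor DNA or probe mismatches.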